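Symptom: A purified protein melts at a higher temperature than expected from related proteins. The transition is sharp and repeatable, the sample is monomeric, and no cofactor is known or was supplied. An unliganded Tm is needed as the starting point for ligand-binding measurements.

The usual response is to confirm purity and accept the value, but purity checks miss stray metal, such as zinc, that can stabilize even a non-metalloprotein. Keep an untreated portion. Mix protein, buffer and any ligand separately with pH-equilibrated Chelex, about 50 mg/mL, for an hour. Remove the resin, recheck pH and concentration, and compare matched triplicate melts. If Tm falls beyond scatter, confirm with 1 mM EDTA and by adding back one equivalent of the suspected metal. Report the treated baseline. High Tm alone proves nothing, since some folds are naturally very stable.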